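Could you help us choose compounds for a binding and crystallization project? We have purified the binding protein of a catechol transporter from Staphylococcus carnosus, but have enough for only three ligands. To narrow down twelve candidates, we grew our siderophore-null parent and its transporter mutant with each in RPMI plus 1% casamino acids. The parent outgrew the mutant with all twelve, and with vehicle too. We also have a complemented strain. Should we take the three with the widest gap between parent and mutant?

Hold on to your protein for now, because the gap with vehicle shows that your ranking need not reflect the candidates. Casamino acids can contain catechol-like compounds that carry iron through this kind of transporter. An inert candidate would then inherit a wide gap, and a useful one might add little to an already fed parent. The active substance has not been pinned down, so test your own bottle.

1. **Locate the background growth.** Wash both strains and inoculate four media without candidates: RPMI, RPMI with casamino acids, and each of those with about 20 µM FeCl₃. A parent advantage that comes with the supplement and disappears with iron points to a hidden carrier. Your complemented strain should regain that advantage. If the mutant still lags with iron, investigate another defect.

2. **Replace the hydrolysate.** This matters most. Use RPMI alone if it gives enough growth with iron. Otherwise, add filter-sterilized purified amino acids, including any the strain cannot make, at the lowest level giving good iron-replete growth. This replacement is a precaution and still has to pass step 4.

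3. **Suppress the background if replacement fails.** Stay with one casamino acids lot and titrate an iron-withholding agent until the parent grows only when given a usable catechol. Try 0.05–0.2% heat-inactivated horse serum, with 50–200 µM norepinephrine in the rescue wells. Repeat for any new lot or organism.

4. **Check readiness.** Parent and mutant should both struggle without ligand and both grow with excess iron. Only the parent should respond to the known catechol.

5. **Rescreen all twelve.** For each of the three strains, calculate gain as blank-corrected OD with candidate minus blank-corrected OD with vehicle.

Choose your three from candidates whose gain is clear in the parent, reduced in the mutant, and restored by complementation. Growth does not measure affinity, so leave that ranking to your binding experiments.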